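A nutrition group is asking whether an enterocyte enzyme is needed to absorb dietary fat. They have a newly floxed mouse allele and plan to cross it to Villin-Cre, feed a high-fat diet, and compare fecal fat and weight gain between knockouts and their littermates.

Fecal fat reflects what the entire intestine fails to absorb. If a fraction e escapes Cre, roughly that share of enzyme capacity remains, and spare capacity may conceal the deficit. A negative result therefore requires e near zero.

Drivers differ here. For Lsd1, constitutive Robine Villin-Cre leaves 10-40% undeleted and mice healthy, whereas JAX 021504 deletes fully, bringing diarrhea and poor growth.

Reports conflict and alleles vary, so stain pilot knockouts before breeding the cohort. Calculate e = enzyme-positive crypt-villus units / units scored in every segment, and switch drivers if patches recur.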